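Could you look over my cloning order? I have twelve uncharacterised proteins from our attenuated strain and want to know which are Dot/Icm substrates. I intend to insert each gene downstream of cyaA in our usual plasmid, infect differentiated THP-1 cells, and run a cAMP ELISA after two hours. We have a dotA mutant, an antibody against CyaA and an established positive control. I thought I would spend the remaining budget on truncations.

Spend that money on a second set of fusions, with each gene upstream of cyaA. Your design follows the C-terminal signal rule, but it would miss substrates that move efficiently only with a C-terminal reporter. Domain similarity won't identify them, since relatives can favour opposite placements. The evidence is narrow, and your paired results will show whether any of these twelve are affected.

1. Order 24 fusions on one backbone with one promoter, each with a stop codon only at its end. CyaA alone and your validated positive bring the total to 26 plasmids.
2. Blot every fusion, then run independent infections with the parent and dotA strains.
3. Set background from your own uninfected and CyaA-only wells, and verify that the positive control requires DotA.
4. Evaluate each construct on its own. One that consistently clears background and drops clearly without DotA is enough.
5. Leave a lone negative unresolved, even with excellent expression. If both versions are expressed and negative, write "translocation not detected in either orientation at two hours".

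Design truncations once you know which arrangement works.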